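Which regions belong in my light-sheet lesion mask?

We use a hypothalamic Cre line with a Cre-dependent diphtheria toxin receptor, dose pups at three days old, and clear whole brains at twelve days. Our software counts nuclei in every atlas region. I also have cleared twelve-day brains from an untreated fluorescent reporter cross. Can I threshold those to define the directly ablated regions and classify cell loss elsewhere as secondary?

Build the mask from reporter brains collected at three days, your dosing age, and include faint signal. Check dim regions in immunostained sections, since clearing and thresholding can hide weak label.

A cell can keep its recombined DNA yet stop being detectably fluorescent, and killing takes very little receptor. Your twelve-day mask could therefore classify directly killed cells as secondary losses, however good the imaging.

Also collect brains daily from injection to day twelve and stain for cell death and microglial clusters. Unintended death can crest five or six days after dosing and quickly disappear. That timing has thin support outside one driver, so let your series establish your own.

The mask only identifies candidates, because some labeled regions survive. In matched sampling volumes, calculate survival as 100 × ablated count / count in toxin-treated Cre-negative littermates, with regions unlabeled at dosing as specificity controls.

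Call a loss secondary to the hypothalamic lesion when ablating that target without the driver reproduces it and ablating the extra populations alone does not.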